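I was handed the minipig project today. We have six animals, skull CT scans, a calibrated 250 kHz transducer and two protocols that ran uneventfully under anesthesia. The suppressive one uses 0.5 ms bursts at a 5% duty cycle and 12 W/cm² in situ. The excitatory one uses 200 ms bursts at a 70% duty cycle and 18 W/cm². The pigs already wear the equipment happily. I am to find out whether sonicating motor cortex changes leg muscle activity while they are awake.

My first impulse is to copy the settings, but an anesthetized pig cannot show me what bothers an awake one. Awake sheep can shake their heads or move abruptly at intensities that leave tissue intact, even with low duty cycles and equipment training. The cause is unknown, though the scalp does meet the beam before the skull weakens it. My main job is therefore to find what each pig will ignore.

First, I will estimate in situ pulse-average intensity as the free-water value times skull intensity transmission, and multiply by duty cycle for the temporal average. The sheep transmission factor is about 0.26 at this frequency, so I need the equivalent for pigs.

Second, before recording, I will give each awake pig about ten seconds of suppressive pulsing and, separately, five excitatory bursts.

Third, after any reaction I will reduce the intensity and retest until the pig stays settled. Sheep often need about a third of the anesthetized setting, and occasionally a tenth. A third would mean 4 and 6 W/cm² here, but the evidence is slim and species differ, so I must check. Working upward from a low level might be gentler, though that approach is untested.

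Fourth, I will write down every final intensity and match it in off-target controls. I will randomize on-target, off-target and no-ultrasound sessions, and film them to exclude unrelated movement.

Fifth, I need to show that the dose still works. I will record both hind legs during steady walking, sonicate for a minute and express rectified amplitude in 30-second segments as percentage change from baseline. Suppression should appear as a small contralateral dip that recovers and is missing from controls. If a pig jerks during excitation, I will suspect disturbance first. I also will not assume that different pigs' doses are equivalent just because their responses look alike.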